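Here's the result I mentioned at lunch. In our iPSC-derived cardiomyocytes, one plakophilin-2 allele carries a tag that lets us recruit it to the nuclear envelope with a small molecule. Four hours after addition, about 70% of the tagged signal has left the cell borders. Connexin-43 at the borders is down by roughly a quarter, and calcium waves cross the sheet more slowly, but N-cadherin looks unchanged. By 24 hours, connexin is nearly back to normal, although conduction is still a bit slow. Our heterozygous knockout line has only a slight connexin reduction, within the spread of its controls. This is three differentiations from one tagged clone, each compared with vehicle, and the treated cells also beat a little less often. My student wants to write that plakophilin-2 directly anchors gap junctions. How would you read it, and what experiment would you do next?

I'd read this as evidence that acutely moving plakophilin-2 reduces border connexin-43, but it doesn't establish direct anchoring. Loss of desmosomal support or reduced connexin delivery would look the same, and unchanged N-cadherin doesn't show that desmosomes are intact. The mild heterozygote doesn't contradict your result, since that line has had time to adapt. Suddenly trapping a scaffold can also act dominantly, perhaps by destabilising its complexes or taking partners and untagged protein with it. That's uncertain for plakophilin-2, so check whether the untagged pool stays at the borders, which a western won't tell you.

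Next I'd repeat the experiment with pacing at a fixed rate above the spontaneous one, comparing the tagged clone, a second clone and cells lacking the anchor, each with drug and vehicle. That tests for effects of beating rate, clone and compound, which matters especially if you use rapamycin. Fix at 0, 0.5, 1, 2, 4 and 24 hours, since connexin may already be recovering by four. Stain for connexin-43, desmoplakin and total plakophilin-2 alongside the tag, checking both borders and nuclear envelope. Losing more border plakophilin-2 than the tagged pool accounts for would support a dominant effect. Desmoplakin leaving first would favour an indirect route. Connexin at the envelope would suggest association, though not direct binding.

The slow conduction despite connexin recovery deserves its own test, because plakophilin-2 also affects sodium current, and calcium waves are an indirect readout. Returning connexin may not be normally organised either, so score plaque size and distribution. Use voltage mapping under pacing, then measure sodium current if the slowing persists.

For now, your student could write: "Acute plakophilin-2 relocalisation was accompanied by a transient reduction in junctional connexin-43 and slower calcium wave propagation."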